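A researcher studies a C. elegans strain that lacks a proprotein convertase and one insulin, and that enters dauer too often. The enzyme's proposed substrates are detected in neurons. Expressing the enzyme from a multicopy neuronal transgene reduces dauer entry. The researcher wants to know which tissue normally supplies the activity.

Question 1. Does this result establish that neurons must make the enzyme?

Answer. No, it shows that an artificial neuronal supply can help. Convertases sometimes rescue from tissues without detectable substrate, possibly through secretion, so an intestinal supply might work equally well.

Question 2. How should the rescue experiment be extended and scored?

Answer. Add the enzyme's other native tissues and one that normally lacks it, with non-transgenic siblings as negative controls. Compute (M − T)/(M − B) from the dauer frequencies of the double mutant (M), transgenic animals (T) and insulin mutant (B), and compare expression across lines. Each tissue must be tested because evidence for distant rescue is sparse and laboratories' findings conflict. For unexplained reasons, some phenotypes are fully restored from specific neurons and not from other sites.

Question 3. Which experiment addresses the normal requirement?

Answer. Remove the endogenous enzyme from each candidate tissue in the insulin mutant and look for increased dauer entry. Support this with single-copy rescue, which reduces the risk of overexpression effects.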